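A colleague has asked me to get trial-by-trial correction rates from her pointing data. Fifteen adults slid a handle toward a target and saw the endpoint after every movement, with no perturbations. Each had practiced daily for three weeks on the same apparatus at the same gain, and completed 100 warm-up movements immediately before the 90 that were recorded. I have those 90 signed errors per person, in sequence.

My first thought is whether these recordings include people learning how the handle maps onto the screen. When a mapping is unfamiliar, the session begins with large errors of one sign, which dominate the regression and depress the rate. In that case I would have to isolate each person's steady-state trials first.

Here, though, everyone had three weeks at this very gain and went straight from warm-up into recording. Acquisition was over before the first saved movement. Trimming the start would only discard useful data and tend to widen my intervals.

So I will use all 90 trials. For each adult I will robustly fit e[t+1] − e[t] = b0 + b1·e[t], with e the signed endpoint error, and report −b1 with its confidence interval. I will look over the error plots as I would for any regression.

The usual interpretation applies. This rate is roughly one minus the lag-one autocorrelation, so independent noise produces a value near one. I will give my colleague the shuffled-order values alongside it and describe it as an index of correction.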